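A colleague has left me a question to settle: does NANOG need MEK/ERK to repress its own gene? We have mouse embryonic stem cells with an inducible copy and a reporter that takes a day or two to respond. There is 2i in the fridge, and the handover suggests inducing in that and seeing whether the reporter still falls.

A fall in 2i would leave the question open. CHIR99021 allows pERK to return around 8 hours after feeding despite 1 µM PD0325901, even without induction, and my assay runs far longer.

Instead, I will adapt cells for two passages to serum/LIF with 1 µM PD0325901 alone, then compare 1 − (induced/uninduced) against untreated and 2i cultures. I expect lasting pERK suppression and no autorepression with the single drug. Since evidence across labs is inconsistent, I will blot pERK over the full assay before trusting either outcome.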